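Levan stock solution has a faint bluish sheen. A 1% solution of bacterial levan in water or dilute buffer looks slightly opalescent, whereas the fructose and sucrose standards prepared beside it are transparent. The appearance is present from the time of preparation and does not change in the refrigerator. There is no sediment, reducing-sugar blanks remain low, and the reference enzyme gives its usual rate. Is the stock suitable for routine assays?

Yes, the stock is suitable. Bluish opalescence is normal for bacterial levan, whose very large, compact molecules scatter light, whereas fructose and sucrose are too small to do so visibly. The stable appearance, low blanks and usual enzyme rate all support carrying on.

- Mix gently before pipetting, and don't try to filter out the sheen, since that can remove polymer.
- Keep a substrate-only blank at the assay concentration to account for any scattering.
- Freeze spare aliquots at −20°C to prevent microbial growth during longer storage.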